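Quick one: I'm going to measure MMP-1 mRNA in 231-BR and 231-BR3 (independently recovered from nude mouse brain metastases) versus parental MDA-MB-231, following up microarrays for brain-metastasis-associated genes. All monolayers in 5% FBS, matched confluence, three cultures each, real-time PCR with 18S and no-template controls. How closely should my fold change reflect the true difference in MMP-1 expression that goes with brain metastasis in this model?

Let's sketch what we're comparing: two brain-derived populations and their parent, all grown alike. MMP-1 responds to serum and density, but we've matched both, so a large difference should reflect a stable property of the lines.

Could we just be seeing a quirk of one selected population? With one variant, that would be a serious worry. Two independent recoveries moving in the same direction make chance much less likely, although they cannot show that the change is exclusive to brain metastasis.

Then we have the denominator. Because 18S is so abundant, we should dilute the cDNA for that assay and use random priming. Modest reference or efficiency errors might shift our ratio by roughly twofold, which would not erase a large difference. If parental MMP-1 is near the detection limit, we should report a lower bound.

So we can expect the fold change to reflect the real mRNA difference between these lines reasonably closely, probably within roughly twofold, and it may exceed the microarray estimate because arrays compress ratios. We report each variant separately, and agreement supports an association with brain-metastatic selection. The number describes cultured cells, so expression within a brain lesion could differ.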